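A plant kinase with a tyrosine-to-phenylalanine change in its activation loop can be active as a maltose-binding protein (MBP) fusion yet lose nearly all autophosphorylation and substrate phosphorylation as a glutathione S-transferase (GST) fusion. Wild type works with either tag, so the usual single-tag comparison makes the same residue look either dispensable or required. Switching between radiolabelled ATP and ATPγS only repeats each construct's answer.

If you must choose today, treat such a mutant as impaired. In the known case, it fails to rescue the rapid water loss of plants lacking the kinase, matching the GST result.

The contrast between tags is not like-for-like, because vectors, preparations and assay runs also differ, and its cause is unknown. MBP improves solubility and might mask a defect, while GST dimerizes and might exaggerate one. Alternatively, one preparation may be faulty, or a partly impaired mutant may look active or dead depending on enzyme amount, reaction time and exposure.

Anyone judging a residue from fusion proteins alone should check by running a short time course of sequence-verified wild type and mutant under both tags, at equal molar amounts on one gel. Include kinase-dead controls, and repeat with fresh preparations.

Then work from those results:

1. For each tag, calculate relative activity within the linear range as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Treat autophosphorylation and substrate phosphorylation separately.
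2. If the tags agree within the variation between preparations, report that ratio.
3. If they reproducibly differ, call the effect construct-dependent. Try cleaving off the tags and reassaying first, remembering that folding differences can persist.
4. Test biological function by expressing the mutant from its native promoter in a null background, beside a wild-type rescue at comparable protein levels. This is a workable test, although failed rescue does not distinguish a catalytic defect from a regulatory one.

Do not rely on phosphomimetics to settle the question. Aspartate and glutamate can abolish activity even at a tyrosine that tolerates phenylalanine. Mass spectrometry and anti-phosphotyrosine blots are workable ways to detect phosphorylation, but do not show that activity requires it.

The discrepancy is known to hold for Arabidopsis SnRK2.6 Y182F in vitro, so check before relying on a single tag for other residues or kinases. The same substitution at a nearby tyrosine stays active with both tags, and GST results track plant rescue across several variants of this kinase. One tag remains reasonable when its result already agrees with rescue in the organism.

By default, report activity relative to wild type, name the tag, and require rescue before calling a residue dispensable.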